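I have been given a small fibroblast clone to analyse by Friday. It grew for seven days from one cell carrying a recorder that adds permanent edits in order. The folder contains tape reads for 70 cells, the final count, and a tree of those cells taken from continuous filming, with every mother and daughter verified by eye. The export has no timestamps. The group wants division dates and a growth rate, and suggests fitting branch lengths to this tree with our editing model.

Is it safe to hold this tree fixed? I would worry if it had been clustered from the edits, since re-dating such a tree can greatly inflate growth, probably because misplaced cells drag divisions toward the start. But these relationships were observed on film, so I have no clustering errors to lock in and no need to search topologies. I will do as they suggest: keep the topology, fix the origin at seven days, and fit dates under the editing and birth-death-sampling models. Then I will report birth minus death with its interval.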